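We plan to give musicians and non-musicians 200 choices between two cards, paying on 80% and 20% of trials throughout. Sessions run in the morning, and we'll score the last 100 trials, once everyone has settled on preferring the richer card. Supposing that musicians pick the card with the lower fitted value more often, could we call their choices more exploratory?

You are comparing groups on a derived score, so ask what else could raise it. Any second trait that does will make the group richer in it seem to have more of the first.

With this score, the candidate is habit. When payoffs reverse, people keep returning to their old favourite, sometimes dozens of trials after its fitted value has fallen below the other's, and each return counts as exploration. That requires habit and value to point to different cards.

Your payoffs never change, and you score after preferences settle. The habitual card is therefore the higher-valued one, and stronger habit would lower the score. Calculate the usual proportion from pre-choice values and compare the groups. A reliable excess would support calling the musicians more exploratory, in the ordinary sense of straying more from the best option.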